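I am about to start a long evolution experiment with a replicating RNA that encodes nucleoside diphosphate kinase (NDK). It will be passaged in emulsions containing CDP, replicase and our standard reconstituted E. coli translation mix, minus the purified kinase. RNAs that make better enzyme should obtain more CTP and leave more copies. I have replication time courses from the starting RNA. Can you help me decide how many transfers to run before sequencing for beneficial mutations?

Choose the transfer count only after showing that replication needs the gene. Host NDK hidden in your reagents can feed inactive mutants, weakening selection however long you passage them. Drop trigger factor first, since it is nonessential and can stay rich in NDK activity through harsh purification. Put the remaining tagged proteins through two stringent affinity rounds, and give the ribosomes two salt and detergent washes. Expect to sacrifice some protein synthesis. Then repeat your time courses with functional and inactive NDK templates, and base the schedule on those growth rates.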